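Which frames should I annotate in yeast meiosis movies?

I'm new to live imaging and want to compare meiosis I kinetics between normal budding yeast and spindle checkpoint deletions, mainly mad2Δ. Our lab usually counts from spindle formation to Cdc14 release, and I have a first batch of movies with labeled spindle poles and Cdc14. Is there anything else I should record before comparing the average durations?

Best answer: Change both ends of your measurement, especially the finish. Without Mad2 or Mad1, Cdc14 is frequently out before the kinetochores have even formed their two metaphase clusters. Stopping there inflates the apparent speedup. Bulk removal of the cohesin Rec8 still tracks anaphase I.

Starting at spindle formation can also miss a delay, because these mutants take longer to get from prophase exit to metaphase.

Image Rec8-GFP with Mtw1-tdTomato and annotate when scattered kinetochores gather, when that cluster becomes two, and when Rec8 first drops steeply without recovering. A pericentromeric remnant is normal. Check your Rec8 cutoff against poleward separation in each genotype, then apply a single rule throughout. Present both consecutive intervals as well as their sum, which alone would blend a slowdown with a speedup.

Add mad3Δ too, or switch to it if you just want the checkpoint gone. It shortens metaphase with events in the usual order, although it has its own defect in chromosome association with the spindle. Why the other mutants reverse the order remains unresolved.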